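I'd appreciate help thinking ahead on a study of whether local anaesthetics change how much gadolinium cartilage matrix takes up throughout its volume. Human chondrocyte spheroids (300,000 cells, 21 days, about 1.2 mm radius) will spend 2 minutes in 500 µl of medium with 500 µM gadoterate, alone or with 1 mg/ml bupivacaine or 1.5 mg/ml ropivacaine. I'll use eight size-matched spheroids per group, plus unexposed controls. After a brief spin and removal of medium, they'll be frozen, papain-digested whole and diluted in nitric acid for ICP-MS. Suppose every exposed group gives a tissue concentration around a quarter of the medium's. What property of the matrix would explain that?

The tempting explanation is fixed negative charge, since sulfated glycosaminoglycans partly exclude anions such as gadoterate. But a tissue-to-medium ratio only measures that partitioning once the agent has equilibrated throughout the spheroid, so we need to check your two minutes against the diffusion time.

A rough diffusion coefficient for a small chelate in cartilage-like tissue is 200 µm² per second. In 120 seconds, it penetrates about 0.2 mm into your 1.2 mm radius, leaving the core essentially unexposed. For a sphere this size, that gives roughly 40% of the equilibrium uptake. If the tissue is about 80% water, the whole digest would read around 30% of the medium concentration with no charge exclusion at all. That is already close to your quarter, and even diffusion as fast as in free water would leave the spheroid far from equilibrium.

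Adhering medium also matters. Each spheroid has a volume of about 7 µl, so just 0.5 µl left after the spin would contribute about 7% of the medium concentration, more than a quarter of your signal. Both this film and the filling of the outer shell would be similar in size-matched groups, so their agreement would be weak evidence that the anaesthetics do nothing. The drugs would not have reached the core either.

You therefore wouldn't need any special matrix property to explain the result. It would most likely reflect incomplete diffusion plus some carryover, and it could not be read as fixed charge density or uptake capacity. Run a time course, for example at 2, 15, 60, 120 and 240 minutes, and compare the groups on the plateau, which I would roughly expect by one to two hours. Blot the spheroids consistently, and check viability, because these anaesthetics can harm chondrocytes over longer exposures. If the ratio stays low at the plateau and tracks glycosaminoglycan content, charge exclusion becomes a sound explanation.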